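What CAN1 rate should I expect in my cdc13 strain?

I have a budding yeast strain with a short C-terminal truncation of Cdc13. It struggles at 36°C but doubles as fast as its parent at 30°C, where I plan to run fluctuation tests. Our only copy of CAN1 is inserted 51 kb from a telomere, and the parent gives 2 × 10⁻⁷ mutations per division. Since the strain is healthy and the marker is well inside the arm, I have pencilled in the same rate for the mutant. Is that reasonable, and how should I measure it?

Pencil in about 8 × 10⁻⁷, four times the parental rate.

Doubling time describes the typical cell. With partly defective capping, a minority of cells can resect more than 70 kb inward, and the single-stranded DNA left behind is so mutable that those cells can supply most of your mutants. The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions that expose CAN1 and h is its relative mutability when exposed. If p were 0.01 and h were 300, the rate would quadruple with no visible growth defect.

Expect roughly sevenfold near 30 kb, fourfold near 50 kb, twofold near 70 kb and no increase by about 90 kb. That guide rests on one allele and one arm, so calibrate your own strain:

1. Look for Ddc1 foci at 30°C as a sign of uncapping.
2. In mutant and parent, both lacking native CAN1, place the reporter at several distances, including your present site and a control beyond 90 kb.
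3. Keep stocks at 23°C, grow at least twelve cultures per strain at 30°C, and select on canavanine at 23°C. Use more cultures for effects of twofold or less.
4. Solve μ = f/ln(Nμ) for the rate μ, with f the mutant frequency and N the final cell number. Compare medians with 95% confidence intervals.
5. Where a reporter lies beyond the last essential gene, link ADE2 to it. On low adenine, white resistant colonies indicate mutation and red ones indicate arm loss.
6. Confirm single-strand exposure. Deleting REV3 should remove the excess. UV at about 45 J/m² should give double mutants in linked reporters specifically in the cdc13 strain, with changes at pyrimidines of the unresected strand.

Also scan the region for inverted repeats, which can fold back and cause rearrangements. Your gradient will show how far resection reaches in survivors, but it will not give the typical tract length.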